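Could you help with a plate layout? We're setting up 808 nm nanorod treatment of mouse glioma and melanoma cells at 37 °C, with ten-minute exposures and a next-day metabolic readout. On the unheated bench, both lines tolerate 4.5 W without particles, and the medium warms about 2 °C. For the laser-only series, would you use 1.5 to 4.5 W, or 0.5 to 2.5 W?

Your first range assumes that a limit found in the cool will stay fairly close in the warm. But tolerance depends on the distance left to a damage threshold, and raising the baseline can consume most of it. Your cells will start only about 4 °C short of harmful temperatures, and probably run hotter in the beam than the medium suggests. Even 1.5 W could injure the glioma cells, leaving that series without a single usable setting.

Take the lower range, which starts near a tenth of your bench power. Tolerance can fall roughly three- to fivefold at 37 °C, however safe a thermal dose based on those 2 °C looks, so expect 4.5 W to do harm. That factor rests on one apparatus and only tells you where to search.

Run 0, 0.5, 1, 1.5, 2 and 2.5 W for each line, keeping all wells warm equally long. Count cells as well as reading metabolism. Work below the first decline in the more sensitive line, requiring 90% viability across three experiments.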